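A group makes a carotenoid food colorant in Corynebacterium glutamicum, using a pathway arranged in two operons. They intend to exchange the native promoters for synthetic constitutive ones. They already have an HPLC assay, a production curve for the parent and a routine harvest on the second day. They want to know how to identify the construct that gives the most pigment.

Compare constructs over their whole production curves, and measure promoter timing, strength and balance separately. This follows from how a titer arises.

Product at harvest is synthesis minus loss, accumulated over time. With a steady rate and little loss, titer ≈ rate × (harvest time − onset time), until synthesis stops. A new promoter can change the rate, the onset and the stopping time. A strain that starts later but runs longer can therefore lose on day two and win on day four.

The label "constitutive" does not settle onset, because activity in older cultures says little about early growth. In Streptomyces, ermEp1 derivatives can delay production by about half a day and prolong it by days. That evidence is narrow, and late transcription is an unproven cause, so any shift in Corynebacterium must be measured.

The rate, in turn, depends on enzymes from both operons. Strengthening both can change the product mixture while lowering the total. These relationships lead to four steps.

1. Because the operons interact, randomize both promoters together, preserving the −10 and −35 boxes, in a host that tolerates the product. Screen around a hundred clones late, adapting the Streptomyces guide of about 90 h to your host.

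2. Because one endpoint confounds rate and duration, sample the parent and selected clones in triplicate every 12 h for at least 96 h, continuing to a plateau. Add points between 12 and 30 h, and earlier for this faster grower. Record dry biomass and each carotenoid. Bracket onset between the last negative and first positive samples.

3. Because product reflects transcription only indirectly, follow reporter fusions for every native and synthetic promoter in the same host and medium at those times. Calculate specific activity as (sample activity − promoterless activity) / dry biomass. Confirm pathway expression by RNA.

4. Because strength does not guarantee yield, choose on pigment at each strain's own best harvest. Include single replacements to learn whether the gain requires the pair.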